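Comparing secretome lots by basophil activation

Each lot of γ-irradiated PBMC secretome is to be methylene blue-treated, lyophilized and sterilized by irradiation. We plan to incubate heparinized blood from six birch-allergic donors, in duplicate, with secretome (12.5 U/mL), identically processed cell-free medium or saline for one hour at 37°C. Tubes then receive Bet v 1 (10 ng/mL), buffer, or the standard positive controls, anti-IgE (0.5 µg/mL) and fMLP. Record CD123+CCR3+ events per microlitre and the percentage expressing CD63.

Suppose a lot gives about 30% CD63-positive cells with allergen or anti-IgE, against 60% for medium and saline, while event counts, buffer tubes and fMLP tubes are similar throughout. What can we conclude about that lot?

The basophil activation test was developed for fresh blood and simple stimuli. It relies on cells remaining viable, identifiable and supplied with calcium, which a processed secretome does not guarantee.

Killing during pre-treatment could leave unresponsive cells in the gate and mimic inhibition. However, turning 60% into 30% would require roughly half the basophils to be disabled. Lysis would lower event counts, and dead cells remaining in the gate would also lower the fMLP response. Neither happens, and the preserved fMLP response likewise argues against calcium chelation or masking of CD63.

Residual methylene blue or irradiation products could also affect signalling, but identically processed medium behaves like saline, making these unlikely causes. Alternatively, secretome components might bind the stimulus, but they would have to neutralize two unrelated proteins, Bet v 1 and anti-IgE, to a similar extent. An effect on their shared pathway is much more plausible.

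The lot therefore contains PBMC-derived activity that roughly halves the proportion of basophils degranulating through IgE and FcεRI under these conditions, while sparing the fMLP route. This does not identify the active component or the step affected, and ranking its potency against other lots would require a dilution series.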